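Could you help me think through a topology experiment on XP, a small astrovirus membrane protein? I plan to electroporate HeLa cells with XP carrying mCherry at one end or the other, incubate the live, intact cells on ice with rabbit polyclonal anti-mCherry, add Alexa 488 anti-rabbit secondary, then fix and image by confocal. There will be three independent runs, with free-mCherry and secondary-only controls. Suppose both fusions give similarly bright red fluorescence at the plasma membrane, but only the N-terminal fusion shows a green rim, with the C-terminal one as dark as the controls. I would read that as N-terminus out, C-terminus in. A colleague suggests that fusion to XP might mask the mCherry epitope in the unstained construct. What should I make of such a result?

Your two colours report different things. Red shows where folded mCherry is, although confocal imaging cannot resolve which side of the membrane it is on. Green shows where antibody could reach it on an intact, cold cell. If neither end of XP were exposed, both fusions would have red rims and no green, so the question is what else could produce your asymmetry.

For your colleague's explanation to work, XP would have to hide nearly every epitope recognized by a polyclonal serum. Your C-terminal fusion is brightly red, so its roughly 27 kDa barrel is folded, and the same antibody recognizes that barrel in the other fusion. A small membrane protein attached at one end might obstruct a patch, and oligomerization might obstruct somewhat more, but that would dim the staining. Reducing it to control levels would require almost complete burial, which is implausible. Poor expression or failed trafficking is also a weak explanation, given the similar red signal at the membrane.

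The green rim could in principle come from antibody entering cells damaged by electroporation, or from released mCherry sticking to their surfaces. However, pores reseal well before the protein is expressed, and leaky cells should stain with either fusion. Released mCherry should likewise affect the free-mCherry control. A rim confined to one construct fits neither explanation, and adding both antibodies before fixation avoids any access created by the fixative.

I would read the result as you do: the plasma membrane pool of tagged XP has its N-terminus outside and its C-terminus in the cytoplasm. That implies an odd number of membrane crossings, most simply one. If your colleague wants a direct demonstration, stain a permeabilized coverslip of the C-terminal fusion, which I would expect to turn green, but the interpretation is sound as it stands.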